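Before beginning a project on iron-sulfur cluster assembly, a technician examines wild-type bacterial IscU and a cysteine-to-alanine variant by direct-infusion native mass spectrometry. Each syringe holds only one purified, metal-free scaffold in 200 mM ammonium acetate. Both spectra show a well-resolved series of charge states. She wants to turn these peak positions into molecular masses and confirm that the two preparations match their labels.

Acetate causes trouble when IscS must build clusters in the spray solution, because it slows catalysis. These syringes contain neither enzyme nor substrates, so ammonium acetate remains appropriate.

A protein of mass M carrying z protons appears at x = M/z + 1.0073. Its neighbor with one more proton appears at y = M/(z + 1) + 1.0073. Eliminating M gives z = (y − 1.0073)/(x − y). Round z to an integer, calculate M = z(x − 1.0073), and average across charge states. Compare each result with its predicted mass, expecting the variant to be about 32 Da lighter.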